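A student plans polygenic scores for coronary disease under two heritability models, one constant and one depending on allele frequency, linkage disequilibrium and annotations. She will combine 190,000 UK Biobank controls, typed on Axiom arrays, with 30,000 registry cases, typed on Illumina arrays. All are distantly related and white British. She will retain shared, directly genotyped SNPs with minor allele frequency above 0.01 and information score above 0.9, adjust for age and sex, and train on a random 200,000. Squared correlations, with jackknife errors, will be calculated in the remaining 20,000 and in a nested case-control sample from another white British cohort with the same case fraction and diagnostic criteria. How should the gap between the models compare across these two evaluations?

Let's follow a genotype from the tube to the score. Every case goes through Illumina probes and calling, and every control goes through Axiom. Any SNP that the platforms call slightly differently therefore acquires an apparent disease association. Keeping shared SNPs doesn't make their errors equal, and frequency and information filters don't test agreement between platforms. Age and sex adjustment leaves the problem intact, and we can't adjust for array because array is case status.

Is that large enough to matter? True coronary effects mostly produce tiny frequency differences, and with roughly 27,000 training cases, a calling shift of one percentage point is already several standard errors. Many small shifts, plus a few badly discordant SNPs, can rival or overwhelm the real signal. Both models will learn them.

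Our random 20,000 carry exactly the same link between array and disease, so recognising the array counts as successful prediction. The gap there partly measures which prior better accommodates genotyping errors. Those errors have little reason to favour functional regions, and the constant model gives relatively more weight to rarer, harder-to-call variants, although upweighting low-LD SNPs could pull the other way. If both scores identify the platform well, the gap is compressed. The jackknife won't reveal any of this bias.

In the nested sample, assuming cases and controls were typed together, the platform component stops tracking disease and becomes an offset or noise. Only the real genetic component still predicts.

So we shouldn't expect the gaps to agree. Internally, both squared correlations will probably be greatly inflated, with the richer model's usual advantage distorted and possibly erased or reversed. Externally, both should fall sharply, probably leaving a small absolute gap that may favour the richer model. That is the more honest evaluation, but it still compares two contaminated scores. To compare heritability models, she should train on cases and controls typed together, such as UK Biobank's own coronary cases and controls.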